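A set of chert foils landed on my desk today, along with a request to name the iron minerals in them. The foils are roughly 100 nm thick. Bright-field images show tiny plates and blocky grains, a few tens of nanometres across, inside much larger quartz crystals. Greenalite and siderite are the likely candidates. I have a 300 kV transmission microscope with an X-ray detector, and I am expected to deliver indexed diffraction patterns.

What will the beam actually cross? A 30 nm grain occupies around 1% of a 200 nm selected volume, so I will mostly see quartz. Even a nanobeam passes through it. Subtraction fails too, because electrons diffracted by both crystals add spots at g(mineral) ± g(quartz).

My instinct is to minimize dose, but that preserves the interference. Quartz amorphizes sooner than these minerals, so I should deliberately let it go. That selectivity is only a working observation, with no established dose, so an expendable grain comes first.

1. I will calibrate on untouched quartz at 4.26 and 3.34 Å and photograph the textures I am about to lose.
2. I will measure any iron valence beforehand with a defocused probe, since surviving diffraction does not guarantee unchanged chemistry.
3. I will record the target's initial pattern.
4. I will expose the grain and all quartz in the selected area at normal imaging brightness, checking patterns periodically. If nothing changes, I will condense slowly, avoiding full focus, which can damage greenalite.
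5. Once quartz gives only a diffuse halo near 4 Å and sharp spots remain, I will stop and log flux multiplied by time.
6. Before tilting, I will compare patterns. Mineral spots should hold position while double diffraction involving quartz disappears. New magnetite reflections at 2.97 and 2.53 Å would suggest decomposition.
7. I will orient and record, using nanobeam for crowded grains, irradiating any crystalline quartz that tilts in, and blanking when idle.
8. I will index angles and spacings (d = 1/|g|) on several grains. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å. Edge-on greenalite must show its roughly 23 Å superlattice alongside 7.2 Å, which related silicates share. My camera length and beamstop must therefore resolve spots 0.43 nm⁻¹ apart.
9. I will confirm composition by X-ray spectroscopy, taking silicon ratios only from foil-spanning grains.

If the target fades as fast as quartz, my fallback is low-dose nanobeam diffraction on grains spanning the foil.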